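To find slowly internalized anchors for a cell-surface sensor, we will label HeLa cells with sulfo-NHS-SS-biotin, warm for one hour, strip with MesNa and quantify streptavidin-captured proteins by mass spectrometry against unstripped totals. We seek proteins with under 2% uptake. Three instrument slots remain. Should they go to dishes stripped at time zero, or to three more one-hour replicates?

The selection threshold is tiny compared with the amount that must first be taken away. In any such measurement, the efficiency of removal sets a lower limit on the reading, and greater precision does nothing to lower it.

For these anchors, at least 98% of the label will be outside when stripping begins. If MesNa leaves 2%, a protein with 1% uptake reads as about 3%. Surface biotin would be mistaken for internalized protein, and good anchors would be rejected however many replicates were run.

I therefore favor the time-zero dishes, kept cold throughout. The problem may prove small, since HeLa residuals differ among laboratories from roughly 2% to less than 0.1%. Check first by measuring both residual and one-hour uptake by flow cytometry. If the residual is appreciable beside the cutoff, treat stripped, quenched, intact cells with 25–50 µg/mL free streptavidin for 30 minutes on ice, confirm that only surface staining is lost, and wash well before lysis. Leave the unstripped totals unblocked. Handle time-zero and one-hour dishes alike, and subtract at the peptide level before applying the threshold.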